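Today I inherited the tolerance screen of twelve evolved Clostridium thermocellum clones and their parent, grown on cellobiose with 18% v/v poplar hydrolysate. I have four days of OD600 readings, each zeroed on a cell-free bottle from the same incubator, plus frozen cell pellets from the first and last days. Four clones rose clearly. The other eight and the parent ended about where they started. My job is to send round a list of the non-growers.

Ordinarily I would list everything that failed to rise above the blank, but that assumes the liquid in each culture stayed as dark as the cell-free bottle. This species can lighten poplar hydrolysate enough to give negative readings, and both wild-type and tolerant strains do it. My nine flat traces could be cells accumulating while color disappears. The four clear rises still count as growth.

The pellets are my quickest independent check. I will wash them, assay protein per milliliter of original culture, and compare the last day with the first.

For anything borderline, I will repeat the culture. From time zero onward I will read each sample against water, spin it, promptly read its supernatant the same way, and subtract that value. Growth means this difference rises beyond replicate noise. I will run cell-free medium too, to catch precipitate, and compare against protein because the correction is untested on our material.

Possible fading does not prove that any of the nine grew. They stay "unresolved" until measured, and confirmed negatives become "no growth within four days."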